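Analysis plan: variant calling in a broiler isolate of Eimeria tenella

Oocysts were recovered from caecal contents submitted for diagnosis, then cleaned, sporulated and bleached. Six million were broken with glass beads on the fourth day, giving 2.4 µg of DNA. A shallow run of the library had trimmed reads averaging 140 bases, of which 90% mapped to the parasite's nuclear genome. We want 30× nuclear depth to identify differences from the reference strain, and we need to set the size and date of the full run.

We will sequence the existing library on the next available run.

Extraction this soon after harvest can give almost no parasite reads, probably because host and bacterial DNA survives cleaning. Affected preparations benefit from about five weeks in 2% potassium dichromate at room temperature before extraction. Here, however, nine reads in ten already map to the parasite nucleus. There is little foreign DNA to lose, so storage and a second extraction would not repay the delay.

1. Record the yield check. At about 0.5 µg per million sporulated oocysts, six million could hold 3 µg. Our 2.4 µg is within that amount and agrees with the pilot.

2. Calculate the order. Depth equals reads × trimmed read length × nuclear mapping fraction ÷ genome size. Rearranging gives 30 × 53,000,000 ÷ (140 × 0.90), or about 12.6 million reads. Request 15 million, counting each mate separately, to allow for duplicates and filtering.

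3. Submit the same library that was used for the pilot, so that the measured fraction applies to the full run.

4. Trim the reads and align them to the nuclear, mitochondrial and apicoplast references together. The organelles contribute only about 6% of parasite DNA and need no depletion.

5. Mark duplicates, then report the nuclear mapping fraction, mean depth and breadth of coverage. Classify the unmapped reads. If the fraction differs sharply from the pilot, check sample identity and processing.

6. If the fraction holds but depth falls short, sequence more of the library, provided that duplication is low.

7. Call variants against the reference, excluding poorly mapped repeats and sites with unusually low or high depth.

This decision applies to the present preparation. Any later isolate will have its own yield check and pilot before a full run is booked.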